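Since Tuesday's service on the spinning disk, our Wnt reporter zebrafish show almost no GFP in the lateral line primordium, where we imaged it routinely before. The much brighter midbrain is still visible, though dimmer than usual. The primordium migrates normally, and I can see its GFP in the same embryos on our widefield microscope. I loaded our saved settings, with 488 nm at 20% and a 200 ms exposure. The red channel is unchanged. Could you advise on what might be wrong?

Most likely, less 488 nm light is reaching the sample since the service, so 20% no longer means the same power. That would dim the midbrain and push the weaker primordium into the noise. Your widefield result clears the fish, and the normal red channel argues against a camera or general alignment fault.

Check these in order:

1. The 488 line may have poor fibre coupling or altered power calibration. Measure 488 and 561 nm power at the objective with the disk spinning, and compare with facility records or the service report. If 488 has dropped, have the engineer realign and recalibrate it.
2. If power is normal, your saved settings may now select the wrong emission filter or dichroic. Check what is physically in each position, then rebuild the channel. Stepping through the emission filters with a green fluorescent slide quickly exposes a swap.
3. A software update may have reset gain or binning for that channel. Compare metadata from old and new images, and restore any differences.

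If you must image before the repair, try 400 to 600 ms, 2 × 2 binning or more laser power, watching for bleaching, or use the widefield. Don't pool those intensities with earlier data. Once it's fixed, record the power in milliwatts and save a reference slide image to check after every service.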